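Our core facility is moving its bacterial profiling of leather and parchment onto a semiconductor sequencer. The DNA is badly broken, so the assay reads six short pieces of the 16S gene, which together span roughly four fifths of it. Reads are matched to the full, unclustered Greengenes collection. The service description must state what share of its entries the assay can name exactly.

Any instrument observes only the bases it reads. An entry is therefore identifiable only if every other entry differs within those bases or in which regions amplify. With m close neighbours, all m must be separated, and unclustered collections make m large. Extra regions thus shrink groups long before leaving single entries. Even with perfect reads, expect roughly 40% to be unique, versus about 20% with V4. Panels vary, so simulate PCR across the database, group entries matching in every primer-trimmed region, and report p = amplified entries alone in their group / all entries.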